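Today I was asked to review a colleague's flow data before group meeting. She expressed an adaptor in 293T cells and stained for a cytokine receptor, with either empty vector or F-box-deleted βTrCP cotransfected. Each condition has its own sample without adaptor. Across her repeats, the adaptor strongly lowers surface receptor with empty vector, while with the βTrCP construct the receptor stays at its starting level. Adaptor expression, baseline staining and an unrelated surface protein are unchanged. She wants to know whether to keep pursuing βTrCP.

This construct causes trouble when it fails to rescue and someone crosses βTrCP off the list. A dependent target can stay down at every dose even while a control substrate recovers. Had that happened here, I would want both paralogs knocked out and each restored separately before accepting a negative answer.

But her receptor was rescued, and in the very surface assay she cares about. There is no negative result to explain. The steady baseline tells me the construct has not simply compressed the assay, and the adaptor is still expressed, so I can read the experiment in the ordinary way.

For each repeat, I will divide staining without adaptor by staining with adaptor, keeping the vector and construct conditions separate. I will plot those ratios beside the unrelated protein and show that the construct brings the receptor's ratio to about one. My advice is to keep pursuing βTrCP. The slide will say that the data support its involvement, leaving open which paralog acts and whether the receptor is ubiquitinated directly.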